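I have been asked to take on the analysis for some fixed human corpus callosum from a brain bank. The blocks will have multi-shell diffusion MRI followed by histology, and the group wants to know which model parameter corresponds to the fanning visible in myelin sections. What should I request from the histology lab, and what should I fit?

Most people would start with myelin dispersion as the sole regressor. In fixed, partly lesioned macaque white matter, that confidently mistakes dispersion for extra-axonal signal displacing intra-axonal signal. Human tissue might behave similarly, so I need a comparison.

I'll request registered myelin and Nissl sections, then regress each shell's spherical mean and anisotropy on both stains' densities and dispersions together. On identical voxels, I'll also fit myelin dispersion alone. If they agree, I'll keep the answer provisionally. If its winner changes or its slopes shift beyond their uncertainty, I'll take the joint answer once a plot confirms that its pattern matches.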